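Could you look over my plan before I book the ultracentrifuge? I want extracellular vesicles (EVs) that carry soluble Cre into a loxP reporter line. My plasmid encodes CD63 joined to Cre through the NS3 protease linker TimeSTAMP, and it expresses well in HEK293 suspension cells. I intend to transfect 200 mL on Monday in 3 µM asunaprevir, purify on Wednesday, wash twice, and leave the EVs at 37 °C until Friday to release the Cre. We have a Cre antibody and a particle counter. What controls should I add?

Change the production step first, and leave asunaprevir out of the main culture. EVs made with the drug contain plenty of fusion, but it stays almost entirely uncleaved despite washing and days of warming. Without the drug you still get loading, apparently because the linker cuts slowly enough for CD63 to sort some fusion first.

1. On Monday, transfect without drug and keep every medium and buffer free of it. Add two small cultures, one in 3 µM asunaprevir as an uncleaved reference and one expressing unanchored Cre, which should barely enter EVs.

2. Harvest at about 48 hours, purify, and use or freeze the EVs. Cancel the incubation until Friday, since even drug-free EVs should not be expected to cleave further.

3. Blot lysates and equal particle numbers. Free Cre runs near 38 kDa and the fusion near 100 kDa. The cleaved fraction is free/(free + fusion), but judge batches by free Cre per particle. If that is poor, change the production conditions and start again.

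4. Compare aliquots held for 0 and 24 hours at 37 °C, in case your construct is an exception. Also digest EVs with protease, with and without detergent. Luminal Cre should survive unless detergent is present.

5. Test delivery separately. Titrate chloroquine around 50 µM to aid endosomal escape, monitor viability, and read the reporter at 48 hours. Fusogen-bearing Cre vesicles are a good positive control.

6. If you can reclone, try a Synechocystis DnaB mini-intein with C1A to block N-terminal cleavage and S155D to favor release. It tends to give more free Cre, and functional delivery is established only for the intein design.

This advice rests on representative blots, so trust the ranking more than any percentage. Low doses and pulses of drug are untested, and are worth adopting only if they beat your drug-free batch.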